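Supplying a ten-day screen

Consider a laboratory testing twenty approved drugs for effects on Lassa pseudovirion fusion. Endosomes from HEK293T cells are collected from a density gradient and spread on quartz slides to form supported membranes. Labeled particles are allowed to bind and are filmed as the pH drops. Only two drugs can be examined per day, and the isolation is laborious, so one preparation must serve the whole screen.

Keep the preparation refrigerated at 4 °C, and agree on this before harvesting the cells. The −80 °C aliquots customary for binding assays can ruin it. After thawing, endosomes may produce membranes that lack their usual smoothness and fail to support fusion, although they bind particles as well as ever. The failure is therefore easily misread as a drug effect or dead virus.

Refrigeration allows up to two weeks of use at a cost of around a quarter of the fusion activity. Form membranes as they are needed. On the first day and at every later session, inspect the membrane and measure the fused fraction of docked particles with vehicle alone. Docking by itself never qualifies a membrane.

Express each drug's effect as 1 − (treated fraction / same-day vehicle fraction). If the vehicle fraction falls by a quarter, score a third more particles, and if it falls much further, isolate again. The expected loss comes from limited experience, so let the daily control show the actual decline and apply no fixed correction.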